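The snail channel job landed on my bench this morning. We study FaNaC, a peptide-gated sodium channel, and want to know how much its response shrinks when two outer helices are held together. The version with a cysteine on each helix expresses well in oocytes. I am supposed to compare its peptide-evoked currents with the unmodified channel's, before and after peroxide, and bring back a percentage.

What if one cysteine is enough? Peroxide could overoxidize it, cutting current in a way DTT cannot repair, and the unmodified channel would never warn me. My percentage would come out too high.

So I'll make each single mutant and compare peroxide with about 40 seconds of 1 µM copper sulfate, which can link neighbors without hurting controls. Copper sensitivity varies among species and this recipe is little tested, so wild type goes first. I want inhibition that requires both cysteines, survives rinsing and lifts in 10 mM DTT. Whichever reagent spares the controls best supplies my percentage.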